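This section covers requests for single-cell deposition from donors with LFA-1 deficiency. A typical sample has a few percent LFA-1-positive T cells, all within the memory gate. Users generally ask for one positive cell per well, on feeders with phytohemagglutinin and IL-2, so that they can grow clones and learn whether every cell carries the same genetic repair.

1. Deposit uncultured positives into lysis buffer for direct sequencing, with negatives as controls. Revertant memory cells can fail to divide even without competitors, so cloning may yield nothing.
2. Do not expand the sample beforehand. Deficient cells grow normally with phytohemagglutinin or CD3/CD28 and can dilute revertants to nearly zero.
3. Run a small division-dye assay before any cloning attempt, gating positives separately. The growth failure is known from few patients, and donors may differ.
4. Restain any clone that grows, because it may descend from a missorted deficient cell.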